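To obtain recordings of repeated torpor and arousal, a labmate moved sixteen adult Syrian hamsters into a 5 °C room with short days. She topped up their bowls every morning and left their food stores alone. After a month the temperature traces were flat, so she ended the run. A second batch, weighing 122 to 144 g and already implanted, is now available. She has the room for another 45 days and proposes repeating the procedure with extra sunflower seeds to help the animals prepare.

The flat traces were to be expected, and extra seeds would work against her. Syrian hamsters with ample food tend to postpone hibernation for about three months. A controlled shortage after acclimation shortens the total to about one month. I recommend the following changes.

1. Have the animal protocol explicitly cover reduced feeding in the cold, since failure to arouse can be fatal. Settle the weight loss and bout duration at which an animal will be warmed and fed.

2. Cage the hamsters individually at 5 °C, with eight hours of light and uninterrupted water. Feed normally on days 0–20. Do not trim this period to gain recording time. Poorly acclimated animals may enter torpor yet fail to keep cycling, probably because their brown fat is underdeveloped. Any with defective thermogenesis or melatonin signalling need longer.

3. Bring everyone to 115–135 g by day 21, using about 8–10 g of food daily, tailored to the individual. Her heaviest animals need attention, as hibernation is often poor above 140 g.

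4. Make the change that matters most on day 21. Take out every cache, sparing the nest, and supply 10 g. Supply 5 g on day 22 and 3 g daily from day 23. Any hidden food will undermine this step.

5. Use a single food. Whether these amounts refer to chow or seeds is unresolved, and kernels provide about half as much energy again as chow. A small pilot following weight loss, onset and successful arousals will show whether her choice works.

6. Sample core temperature no more than 90 minutes apart. Tally first entry and continued cycling separately, accepting only bouts that end in spontaneous rewarming.

7. Watch or film each torpid animal for about five minutes daily. If no breathing is visible, get veterinary help immediately.

She can expect onset near day 31 in both sexes, leaving time for just a few cycles. That estimate comes from a single laboratory, so she should check it against her own traces. If her questions require normally nourished animals, she needs a longer booking instead.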